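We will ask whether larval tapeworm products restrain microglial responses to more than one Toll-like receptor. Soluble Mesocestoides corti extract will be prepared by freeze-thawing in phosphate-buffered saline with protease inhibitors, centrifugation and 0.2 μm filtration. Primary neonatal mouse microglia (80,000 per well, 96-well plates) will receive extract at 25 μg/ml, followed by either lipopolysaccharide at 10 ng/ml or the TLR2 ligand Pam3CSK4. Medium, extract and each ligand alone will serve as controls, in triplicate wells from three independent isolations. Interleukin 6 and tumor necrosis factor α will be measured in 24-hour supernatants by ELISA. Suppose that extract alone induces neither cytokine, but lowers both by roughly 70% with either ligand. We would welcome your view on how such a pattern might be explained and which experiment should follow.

Let's follow a microglial cell through the experiment. It meets the extract, then the ligand. Within minutes, TLR4 or TLR2 signals through MyD88 to NF-κB and MAP kinases. Much of its TNF is released over the next few hours, with IL-6 following. Losing both cytokines with both ligands points us towards something shared downstream.

Could the cell simply be dying? Silence with extract alone can't tell us, because resting and dead cells both secrete little. But death alone would have to remove roughly 70% of the producers before that early TNF burst, or more if it came later. That would be rapid, conspicuous destruction, which is unlikely from a modest dose of soluble extract. Toxicity peculiar to the combination with lipopolysaccharide also wouldn't explain the Pam3CSK4 result.

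Our cell also meets the protease inhibitors, which pass through the filter and are absent from the medium control. Some can dampen NF-κB activation or TNF shedding. If the stock contains roughly 1–5 mg/ml protein, however, we dilute them 40- to 200-fold, making a 70% fall in both cytokines unlikely with an ordinary cocktail. A much weaker stock would make carryover more important.

Our likeliest reading is therefore real suppression of a response shared by TLR2 and TLR4, although the pattern doesn't locate the block. Next we should measure IκBα degradation, p65 nuclear entry and p38 phosphorylation at about 15–60 minutes, and cytokine mRNA at two to four hours, with each ligand. We can include identically processed inhibitor buffer and live/dead cell counts at six and 24 hours to confirm the interpretation. Weaker early signalling would place the block near the receptors or shared adaptors, normal signalling with less mRNA would suggest transcription or message stability, and normal mRNA would point to translation or release.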